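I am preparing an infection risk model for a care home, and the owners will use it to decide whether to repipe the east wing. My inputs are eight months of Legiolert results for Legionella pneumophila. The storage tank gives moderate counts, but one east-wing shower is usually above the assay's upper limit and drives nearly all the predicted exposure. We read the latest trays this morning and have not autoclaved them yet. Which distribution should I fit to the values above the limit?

Rescue this morning's trays and run species-specific PCR on randomly selected positive wells from every one, sampling both sizes under BSL-2 containment. A different bacterium established in that shower could saturate its trays for months, even while the tank's positives are real. Any distribution you fitted would then convert the wrong organism into Legionella risk.

Use ten wells per tray where available. If all ten confirm, the one-sided 95% lower bound on the true fraction is 74%, and you can enter the concentration, noting the number tested. After any failure, test the rest and recompute from confirmed large and small wells, or list the tray as unquantifiable. Do not scale old values by a confirmation rate, because the conversion is nonlinear and saturated readings are only lower bounds.

Label the historical series presumptive. Resample a liter per outlet, concentrating the excess for qPCR and BCYE plates as cross-checks. Also plate PCR-negative wells, retest their colonies and identify recurrent organisms by 16S sequencing.

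Base the model and the repiping decision on confirmed concentrations. Keep residents' protections in place meanwhile, since false positives would not show that the shower is safe.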